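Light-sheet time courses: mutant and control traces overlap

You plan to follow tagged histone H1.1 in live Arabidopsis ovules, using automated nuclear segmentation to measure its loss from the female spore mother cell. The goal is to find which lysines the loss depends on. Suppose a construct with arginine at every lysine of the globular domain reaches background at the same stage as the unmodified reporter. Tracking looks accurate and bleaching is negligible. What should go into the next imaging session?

Interpretation: Overlapping traces leave the globular domain unresolved. In these cells, H1.1 with a large block of substitutions in that domain is depleted like wild type, yet one substitution from the block makes it persist when introduced alone. Finer time sampling will not separate the effects of mutations carried on the same molecule.

Cause: This is unsettled. The combined changes might destabilize the protein, leave expression too weak to show persistence, or open a different removal route. Single-site testing works in each case.

Action:
1. Order the domain's lysines by their support in ubiquitination datasets, including those from other tissues.
2. Build a reporter with only the top candidate changed to arginine.
3. Mount it with the block mutant and wild type, and record through the stage at which wild type empties.
4. Analyze several independent lines with their identities hidden, and sequence any unexpected negatives.

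With the right site, expect a lasting nuclear signal in most single-mutant lines while the block fades. Pursue that lysine, or move to the next candidates and small combinations if its trace also falls.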